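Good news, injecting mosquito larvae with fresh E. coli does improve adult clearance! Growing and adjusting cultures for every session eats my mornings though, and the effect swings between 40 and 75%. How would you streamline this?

I'd switch to frozen single-use aliquots from one large batch, which removes culture variation too.

1. Grow to an OD600 of about 0.5, wash, concentrate in PBS with 15% glycerol, and store at −80°C.
2. Thaw and plate three aliquots to establish the viable titre.
3. For each session, thaw one, wash and dilute to your usual CFU dose. Plate the inoculum and use matching vehicle controls.
4. Compare frozen with fresh across two or three cohorts before switching.

Keep the bacteria alive. Heat-killed stocks would be easier still, but can lose the protection, probably because the stimulus has to persist through metamorphosis and dead cells are degraded. If only fresh works, use a fixed dilution of a standardised overnight culture.

Some swing is normal with CFU data. If it persists, tighten larval stage, rearing density and the adult challenge dose, and analyse the sexes separately.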